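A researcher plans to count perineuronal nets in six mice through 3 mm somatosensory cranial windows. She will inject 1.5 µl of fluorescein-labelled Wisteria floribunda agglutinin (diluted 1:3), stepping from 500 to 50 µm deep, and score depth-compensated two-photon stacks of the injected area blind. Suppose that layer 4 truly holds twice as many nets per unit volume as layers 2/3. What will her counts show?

I'm comparing two depths in the same mouse, so lectin batch and window quality largely cancel, but anything that changes with depth won't. Layer 4 lies roughly 350 to 500 µm down, where scattering is worse. Raising the power restores brightness without fully restoring contrast, so she could miss more deep nets.

How many would matter? To erase a twofold difference, she would have to detect layer 4 nets only half as efficiently. These are cell-sized outlines, typically strongly labelled in barrel cortex, and within two-photon reach through a clear window. Counting them also tolerates dimming much better than measuring their intensity. I'd expect her to lose some faint ones near the bottom, and a rough 10 to 20 percent loss would still leave a ratio of 1.6 to 1.8.

I also wonder whether the lectin reaches both layers equally. Surface application would favour the upper layers, but she deposits a generous volume throughout the depth range and images the injected area, so a large labelling gradient seems unlikely.

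I expect her counts, divided by the volume sampled in each layer, to show clearly more nets in layer 4, at close to twice the density of layers 2/3 or modestly below that.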